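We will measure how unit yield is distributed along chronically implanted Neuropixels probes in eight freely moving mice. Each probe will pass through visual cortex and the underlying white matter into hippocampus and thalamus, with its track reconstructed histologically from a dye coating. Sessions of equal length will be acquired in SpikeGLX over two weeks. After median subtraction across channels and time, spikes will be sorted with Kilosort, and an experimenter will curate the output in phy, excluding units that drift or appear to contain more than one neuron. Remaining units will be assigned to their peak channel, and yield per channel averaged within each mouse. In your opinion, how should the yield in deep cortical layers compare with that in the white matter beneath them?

Your yield will mostly follow how many cell bodies lie within a few tens of micrometres of each site. Deep cortex contains many active pyramidal neurons with large extracellular spikes. White matter contains mainly myelinated axons, whose spikes are small, brief and harder to isolate, along with very few neuronal cell bodies.

Manual curation could make your counts depend on the experimenter's strictness. A generally strict or lenient curator would change absolute yield, though, and leave the ordering intact. To erase a difference that I would roughly expect to be severalfold or more, the curator would have to discard most good cortical units or accept many noise clusters specifically in white matter. Neither is likely with the exclusions you describe.

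The boundaries also deserve some thought, because the white matter here is only roughly 200 to 300 µm thick. Registration errors of several tens of micrometres, together with spikes spreading from neighbouring cell bodies, could assign some layer 6 or hippocampal units to it. Peak-channel assignment limits this, and the error would need to approach the thickness of the band to hide it. I would expect only softened edges.

You should see clearly higher yield per channel in the deep cortical layers, falling to a trough near zero in the white matter and rising again in the hippocampus, especially at the pyramidal layer. The few white matter units will probably be axonal spikes or cells near its borders, and your plan should show this contrast as it stands.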